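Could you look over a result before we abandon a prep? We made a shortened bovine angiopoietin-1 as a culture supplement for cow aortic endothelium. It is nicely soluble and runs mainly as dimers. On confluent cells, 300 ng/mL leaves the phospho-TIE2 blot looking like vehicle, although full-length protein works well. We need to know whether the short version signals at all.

Most people would blot more doses, but dimers may activate only a small junctional pool of TIE2, which every lysate will dilute. Instead, stimulate confluent coverslips for an hour, keeping both controls, and stain for phospho-Tyr992 and total TIE2. Trace several hundred contacts per condition without seeing the phospho image, subtract background, and calculate phospho over total within each. If that ratio consistently beats vehicle in three or more independent experiments, your prep signals. Experience comes from overexpressing human cells, so confirm your bovine staining disappears after TIE2 knockdown.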